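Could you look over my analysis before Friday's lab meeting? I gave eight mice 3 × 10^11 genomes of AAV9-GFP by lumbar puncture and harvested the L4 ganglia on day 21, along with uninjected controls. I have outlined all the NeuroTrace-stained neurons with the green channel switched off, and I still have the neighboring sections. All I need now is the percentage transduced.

Overlay your outlines on unsaturated GFP images and add any nucleated neurons you missed. At this dose, intensely green neurons can lack NeuroTrace staining, which pulls your percentage down. Using one threshold from your controls, report 100 × (P + A)/(N + A) beside 100 × P/N per mouse, where N counts original outlines, P their positives and A added positives. The adjustment is unvalidated and may be small.

Also score the neighboring sections blind with hematoxylin and eosin. If satellite cell nodules have replaced neurons, report that damage and say your percentage describes survivors.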